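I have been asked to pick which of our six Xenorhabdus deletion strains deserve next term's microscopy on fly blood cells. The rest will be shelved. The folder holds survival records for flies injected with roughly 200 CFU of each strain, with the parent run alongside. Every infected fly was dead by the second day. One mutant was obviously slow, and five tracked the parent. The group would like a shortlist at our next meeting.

Shelving five strains means trusting five negative results, all from a dose that left nothing alive. With so lethal a bacterium, a partly impaired mutant can probably still overrun a fly on the usual schedule. The slow strain doesn't reassure me, because a severe defect can show under conditions that hide a modest one. Before dropping anything, I need a comparison at a dose that a few flies survive.

I will dilute the parent in threefold steps and find where it kills about 90–95%. I must go by the outcome, since even 30 CFU could be too many. Then I will run all six mutants at that dose and at three times it. My starting guess is 10 and 30 CFU, though those figures rest on little evidence and my titration overrules them. Each experiment needs more than 50 flies per group, followed for about four days to catch late deaths.

Are such small inocula too erratic? For a Poisson mean of m cells, the coefficient of variation is 1/√m and the fraction receiving nothing is exp(−m). At 10 CFU, that means 32% variation and fewer than 0.01% uninfected, which I can accept. At 3 CFU, 5% get nothing, and that could account for all my survivors.

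I will plate every suspension, because a slightly underdosed mutant could earn a place it doesn't deserve. At each dose, I will compare each mutant with the same day's parent by log-rank test and record time to death and final survival. I will repeat from independent cultures and complement the candidates if possible.

Strains attenuated at both doses will head the shortlist as likely larger contributors. Those attenuated only at the lower dose stay on as likely smaller ones. This ranking will apply to injection only. At the meeting, I will report one candidate and five strains still undecided.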